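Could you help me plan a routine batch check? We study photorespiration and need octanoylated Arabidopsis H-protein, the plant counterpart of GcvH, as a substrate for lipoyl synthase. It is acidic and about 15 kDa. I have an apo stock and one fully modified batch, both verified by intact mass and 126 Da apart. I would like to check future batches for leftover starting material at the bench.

The usual choice is native PAGE, with SDS-PAGE dismissed because 126 Da seems too little. That dismissal assumes mobility follows mass, which is unreliable for small acidic proteins. His-tagged E. coli GcvH moves visibly faster on 12% SDS gels once octanoylated.

Your plant protein may behave differently, so use your verified stocks to find out. Put apo, modified and mixed samples in SDS loading buffer and run 12% SDS-PAGE, with undenatured portions on a native gel. If SDS gives the cleaner pair, with product underneath, check future batches for a remaining upper band.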